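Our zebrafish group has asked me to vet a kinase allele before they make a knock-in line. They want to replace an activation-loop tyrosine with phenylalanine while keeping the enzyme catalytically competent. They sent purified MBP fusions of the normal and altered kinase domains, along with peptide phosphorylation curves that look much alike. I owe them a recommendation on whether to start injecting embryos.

Ordinarily I would repeat the curves and approve the allele, but that assumes MBP treats both proteins alike. It could be stabilizing a marginal mutant. Such a mutant can lose nearly everything when fused to GST, with no warning from wild type. The precedent is narrow and comes from plant work, so I must test whether it applies here.

My priority is a parallel purification of normal, altered and kinase-dead domains under both tags, repeated independently. I'll also cut away and remove the tag from some of each. Using equal molar amounts and early, linear time points, I'll follow peptide phosphorylation and autophosphorylation. Each format gets its own ratio of rates, (altered − dead) / (normal − dead).

If activity holds everywhere, I'll recommend proceeding. If formats diverge beyond batch scatter, I'll tell them the answer depends on the construct and check stability, aggregation and loop phosphorylation.

Function in the fish remains a separate question. That needs native-promoter rescue of a null, beside a wild-type rescue at comparable protein levels.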